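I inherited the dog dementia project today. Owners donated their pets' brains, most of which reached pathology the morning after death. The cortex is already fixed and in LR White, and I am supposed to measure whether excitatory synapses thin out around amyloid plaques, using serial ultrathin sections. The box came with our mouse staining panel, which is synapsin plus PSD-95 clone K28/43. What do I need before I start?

A rushed count could report devastating synapse loss when only the antibody had failed. In resin sections, K28/43 works on mouse cortex but loses nearly all specific labeling on human autopsy cortex. My dogs have a similar postmortem history, though I cannot assume the effect crosses species. Since the failure is particular to that clone, I will leave the protocol alone and try its siblings K28/77, K28/74 and K28/37 on several of these brains. I will keep one that gives puncta beside synapsin through successive sections, then check any thinning with another.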